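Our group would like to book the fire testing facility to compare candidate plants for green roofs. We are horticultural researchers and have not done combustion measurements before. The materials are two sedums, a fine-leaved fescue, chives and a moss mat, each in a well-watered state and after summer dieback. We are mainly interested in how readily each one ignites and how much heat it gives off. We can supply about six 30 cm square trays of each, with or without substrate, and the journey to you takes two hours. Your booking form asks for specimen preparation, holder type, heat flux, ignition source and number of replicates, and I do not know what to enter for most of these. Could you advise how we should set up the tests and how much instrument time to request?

I would request four days on the cone calorimeter, which measures both time to ignition and heat release. Five plants in two conditions with five replicates makes 50 tests, and at roughly 15 a day that leaves half a day for trial runs.

For specimen preparation, enter "100 × 100 mm intact plugs on 20 mm of substrate, tested as received, without conditioning". That last part matters because standard conditioning would change the moisture you want to compare. Bring whole trays with substrate and cut the plugs just before testing, away from the edges. Keep three trays of each plant watered and three in dieback, and spread the replicates across them. Add three runs of bare substrate, since its organic matter can contribute heat.

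For the holder, enter "horizontal, foil-lined tray, with open mesh sides for tall plants". The usual depth limit is 50 mm, so note that the fescue and chives may need a deeper basket or trimming to a recorded height. Avoid flattening them under a grid, because packing changes how they burn.

For heat flux, enter 50 kW/m², with the heater 25 mm above the foliage, and for ignition source, enter electric spark. That flux gives the watered plants a reasonable chance of igniting. If the dead material all lights within a few seconds in the trials, use 25 or 35 kW/m² for that whole set and compare plants within each condition. Watered sedum may never flame, which is a useful result, so set a ten-minute cutoff.

The journey is no problem if the trays are covered and shaded, with wet and dry ones kept apart. Water at a fixed interval before testing, and take an offcut from each tray for moisture content.

Ask for ignition time, peak heat release rate, total heat released and mass loss. These will rank your candidates, but approval of a complete roof needs a separate test, such as CEN/TS 1187.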